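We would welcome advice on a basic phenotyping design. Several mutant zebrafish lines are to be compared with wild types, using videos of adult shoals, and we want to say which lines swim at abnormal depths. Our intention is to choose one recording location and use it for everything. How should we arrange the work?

Use two settings, one open to the room and one enclosed, with identical tank and water depth. Enclosure diminishes or conceals nrxn2 bottom-dwelling and reveals nrxn1 surface-dwelling, while wild types appear unchanged and raise no alarm. The mutants may be reacting differently to shelter, or they may be reacting differently to light.

Film about four fresh shoals per genotype per setting from the side, score all three depth thirds, and compare the mutant-control gaps with shoals as replicates. Your lines need not follow the neurexin pattern, but retain both settings until confidence intervals exclude a meaningful change in each gap.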